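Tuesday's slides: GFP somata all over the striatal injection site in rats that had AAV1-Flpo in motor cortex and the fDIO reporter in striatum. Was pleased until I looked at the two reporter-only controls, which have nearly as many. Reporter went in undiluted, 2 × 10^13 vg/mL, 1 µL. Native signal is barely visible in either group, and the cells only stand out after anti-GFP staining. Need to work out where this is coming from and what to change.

This is most likely Flp-independent leak from too much reporter. I put in 2 × 10^10 genomes, enough for weak transcription of the unflipped cassette, plus any copies that recombined during production, to show up with antibody. Real recombination should give bright native GFP, so the dim experimental group also suggests little Flpo is getting across.

First I'll check the cortical injection sites and the Flpo titer, which should be around 1 × 10^13 vg/mL or higher. I'll also stain uninjected striatum and run a no-primary control to exclude staining background. Flpo carryover is less likely, since it should give bright cells, but I'll use separate needles anyway.

Next I'll try the reporter at 1:5, 1:10 and 1:20, at 500 nL, with and without Flpo, in two rats per condition for four weeks. Flpo stays undiluted, with a little red marker virus to show where the cortical axons land. I want the dilution that leaves controls nearly blank but gives clear native GFP with Flpo, using identical imaging settings and a threshold set on the controls.

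If controls still have cells at 1:20, I'll change the reporter lot or construct. If both groups go blank, I'll switch to AAV1-Cre with a titrated DIO reporter, since Cre works better at low copy number. Tuesday's counts can't serve as evidence of connectivity.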